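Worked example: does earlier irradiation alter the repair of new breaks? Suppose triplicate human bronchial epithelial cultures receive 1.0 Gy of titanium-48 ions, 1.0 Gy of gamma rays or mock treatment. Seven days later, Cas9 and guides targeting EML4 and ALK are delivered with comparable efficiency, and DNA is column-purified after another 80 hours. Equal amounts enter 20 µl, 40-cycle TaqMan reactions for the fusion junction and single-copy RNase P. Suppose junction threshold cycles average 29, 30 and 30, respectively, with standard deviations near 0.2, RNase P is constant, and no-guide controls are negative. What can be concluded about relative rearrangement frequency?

I start with the one-cycle lead, which means twice as many junctions if each cycle doubles the product. Could a disproportionate PCR response distort that? RNase P confirms equal amplifiable input, but cannot cancel an error in the junction assay's own efficiency. Still, every group uses the same junction assay in the same amount of purified DNA, over a very narrow range. Even 80% efficiency would give 1.8-fold, and tight replicates at cycles 29 to 30 argue against erratic sampling near the detection limit. Erasing the difference would take a group-specific bias that spares RNase P, and I see no likely source.

Next I ask what else differs between the cultures. Titanium ions might have created fusions directly, but the no-guide controls are negative, and comparable delivery argues against unequal Cas9 exposure. Irradiation could also leave lasting changes in cell cycling or survival. Those could contribute to how the extra junctions arise or persist, so they limit my claim about mechanism without making the measured frequency wrong.

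I conclude that earlier titanium exposure roughly doubles the frequency of Cas9-induced EML4–ALK junctions per genome relative to mock or gamma treatment, with a rough 95% interval of 1.5- to 2.7-fold. The same dose of gamma rays produces no detectable change, although a small one remains possible. This fits a persistent effect on how new breaks are handled, without identifying the repair pathway or the absolute fraction of rearranged cells.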